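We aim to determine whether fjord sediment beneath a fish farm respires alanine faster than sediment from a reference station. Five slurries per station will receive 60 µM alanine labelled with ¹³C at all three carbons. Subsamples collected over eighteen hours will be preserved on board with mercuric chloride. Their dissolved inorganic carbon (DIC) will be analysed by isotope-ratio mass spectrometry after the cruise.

Vials will be screened before stations are compared, as even high mercury doses may allow residual alanine to become ¹³CO₂ in storage. Every withdrawal, including the first at time zero, will be split, with one unpoisoned part frozen at once for measurement of labelled alanine, S. We will require [DIC] × (sample ¹³C atom fraction − natural atom fraction) ≤ 3 × (S₀ − Sₜ). Violations larger than the combined analytical error will be reported and removed from the regressions. Values below the limit are expected and will be kept, although they may conceal minor storage effects.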